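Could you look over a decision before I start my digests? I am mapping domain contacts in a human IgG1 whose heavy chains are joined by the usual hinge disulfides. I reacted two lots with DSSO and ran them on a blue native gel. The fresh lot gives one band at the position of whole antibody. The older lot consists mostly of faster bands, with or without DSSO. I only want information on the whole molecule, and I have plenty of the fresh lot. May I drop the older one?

Native electrophoresis can separate only parts that are not covalently joined. That is why a weak noncovalent complex may split on a gel after DSSO treatment despite being whole in solution, and why it deserves size-exclusion chromatography before rejection. Your antibody's chains are tied together by disulfides, which the run cannot break. The faster bands also precede treatment, so they point to deterioration of the older stock. Read the gel in the ordinary way. Drop that lot, then reduce, alkylate and digest the fresh one as planned.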